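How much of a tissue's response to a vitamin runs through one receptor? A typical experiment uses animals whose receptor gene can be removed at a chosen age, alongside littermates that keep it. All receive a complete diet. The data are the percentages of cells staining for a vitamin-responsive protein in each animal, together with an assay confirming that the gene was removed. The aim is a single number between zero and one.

A stained section records both recent induction and whatever survives from earlier life. Let P be the induced expression present at deletion, and f the fraction surviving until collection. Above baseline, the knockout signal is approximately fP + K, where K is fresh induction without the receptor.

Only K reveals receptor independence, but a simple genotype comparison counts fP too. A longer wait relies on f shrinking, and f is unknown and may remain substantial for weeks. P, however, can be controlled through diet.

Withhold the vitamin early enough to keep P near zero, and delete the receptor during that time. Both genotypes now stain weakly, so restore the vitamin to give controls their induction, C, and knockouts their chance to produce K. Measure each as the difference between refed and still-depleted animals of the same genotype. The independent fraction is K/C, so dependence is 1 − K/C.

This model is a simplification, and surviving protein is only a plausible explanation for persistence. Check that deletion worked, depleted staining is low and refed controls reach normal levels. The number applies to switching expression on, and maintenance may follow other rules.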